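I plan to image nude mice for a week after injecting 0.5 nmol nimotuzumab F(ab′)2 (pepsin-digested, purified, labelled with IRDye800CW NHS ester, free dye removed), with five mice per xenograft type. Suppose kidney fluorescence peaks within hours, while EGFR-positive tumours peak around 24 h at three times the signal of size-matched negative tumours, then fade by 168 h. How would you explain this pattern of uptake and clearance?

Let's follow the dye, since that is what the camera sees. It starts attached to lysines through amide bonds, and the unreacted dye has been removed, so what enters the blood is essentially labelled fragment.

Could it come apart there? To explain our pattern, much of it would have to break down within the first day, while the tumours are loading. Amide bonds are stable in plasma, and F(ab′)2 is reasonably durable over that period, although a little may split at the hinge. Released dye would mostly be excreted quickly and would have no reason to favour EGFR-positive tumours. Serum breakdown is therefore unlikely to drive the result.

Next we reach the kidneys, which receive a large blood flow and so brighten early. At roughly 100 to 110 kDa, intact fragment filters poorly, but even limited filtration, together with smaller Fab′ pieces and catabolites, concentrates label in the proximal tubules. Some also goes to the liver. Without an Fc region, the fragment lacks FcRn recycling and leaves the blood faster than whole IgG.

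Meanwhile, it leaks slowly into both tumours. It washes out of the negative one, but binds bivalently in the positive one and is internalized. Could different vessel leakiness explain the contrast? It would need to produce a threefold difference between size-matched tumours, which is possible but less likely than binding. An excess of unlabelled antibody would measure that contribution. Inside cells, lysosomes digest the protein and dye-bearing remnants linger, so late fluorescence partly records earlier uptake.

We can read the early kidney peak as perfusion and renal handling, and the 24 h tumour peak as slow delivery plus EGFR-dependent retention while background falls. The fading by 168 h follows as the circulating supply runs out and catabolites leave. Around 24 h is the sensible imaging time.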